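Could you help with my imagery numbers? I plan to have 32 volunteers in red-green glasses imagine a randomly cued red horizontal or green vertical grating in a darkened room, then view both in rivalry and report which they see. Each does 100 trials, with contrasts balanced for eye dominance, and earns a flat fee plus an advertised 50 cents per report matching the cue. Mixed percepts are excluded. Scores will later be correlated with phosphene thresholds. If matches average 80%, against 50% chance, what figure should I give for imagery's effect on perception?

Let's begin with the arithmetic: 80% minus 50% gives 30 percentage points. To call that perceptual, we need the reports to follow what people actually saw.

A wish to please the experimenter usually adds only a modest bias in a rivalry task, but here we advertise payment for one particular answer. Over 100 trials, someone reporting honestly at chance earns $25 in bonuses, someone at 80% earns $40, and someone who always repeats the cue earns $50. They know the cue, we cannot verify the percept, and a matching keypress takes no extra effort.

How much misreporting would we need? With no imagery effect, about 50 trials would go against the cue, and switching 30 of those gives our entire result for an extra $15. If true priming were 60%, switching half of the remaining 40 would do it. Alternatively, about 19 of our 32 volunteers always matching, with the rest at chance, gives the same average. None of this is far-fetched with money on every trial.

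Excluding mixed percepts offers another route, because people can call an ambiguous view a match when it leans their way and mixed when it doesn't. Balancing eye dominance does not prevent either behaviour. Scores will also crowd towards 100%, compressing real individual differences, so the phosphene correlation could be weakened or could reflect willingness to say yes in both tasks.

We therefore cannot give a figure for imagery's effect on perception from this design. We could report 80% cue-matching under reward, but the 30-point excess is probably inflated, and its perceptual share cannot be recovered. Before running, let's drop the match bonus and pay a flat fee. We should also intersperse mock rivalry displays with known physical content to measure reporting bias, and record mixed-response rates. If those trials show little bias, the new match rate minus 50% is the figure to give.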